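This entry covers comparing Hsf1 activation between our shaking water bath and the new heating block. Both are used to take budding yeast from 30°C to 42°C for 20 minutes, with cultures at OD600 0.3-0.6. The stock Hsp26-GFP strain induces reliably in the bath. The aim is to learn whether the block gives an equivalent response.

1. Review the treatments. Hsp26-GFP and Btn2-GFP may overlook peroxide, and HSE-lacZ may overlook starvation, so requiring agreement can lose both. Those stresses need both types, qualified separately. Experience varies between labs, so pilot any added stress.
2. Use the stock strain alone here, because both devices simply heat exponential cells.
3. Split one culture among bath, block and 30°C mocks, so that density matches.
4. Blot GFP against actin to correct for loading, and divide heated by mock values. Compare the devices across independent cultures to allow for variation.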